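Dear student,

A population grown under a handicap fills up with whichever members avoid it. When mammalian cells receive a gene editor with the reagent polyethylenimine, the edited share can fall during passaging. The cells that received most editor probably also suffered most toxicity, and their neighbours overtake them.

Selection need not prevent this. Yeast carrying an editing plasmid with two identical promoters form large, poorly edited colonies on selective plates, probably after recombining away the expensive machinery while retaining the marker.

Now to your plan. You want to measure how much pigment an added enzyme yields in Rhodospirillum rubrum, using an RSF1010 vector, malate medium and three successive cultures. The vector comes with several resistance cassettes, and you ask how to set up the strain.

Your handicap is the plasmid, and any cells that shed it and tolerate the drug could overtake the producers. The enzyme would then seem feeble.

That is a suspicion, drawn from a relative. In Rhodopseudomonas palustris CGA009, gentamicin is the default: kanamycin suffices for pBBR1 with a red fluorescent reporter, but copy number sinks below one with RSF1010 or lacZ, perhaps because killing is weak.

So compare both drugs in your species. Prefer the one that halts wild type fastest and leaves nothing to recover during ten days on plain plates. Then use qPCR on the third culture of your real pigment strain, and require at least one plasmid per chromosome.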